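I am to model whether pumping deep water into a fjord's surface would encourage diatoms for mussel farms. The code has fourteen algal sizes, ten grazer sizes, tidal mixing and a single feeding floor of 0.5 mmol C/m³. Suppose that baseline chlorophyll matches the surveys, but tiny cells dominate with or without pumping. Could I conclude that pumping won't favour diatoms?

Both scenarios would inherit one assumption, that consumers large and small give up at the same food level. Protection handed out evenly can entrench the best resource competitor. My small algae might therefore win because their grazers quit too soon, and I would be dismissing the pump over a coding choice.

That is probably why shared refuges can leave diatoms last in modelled coastal upwelling, even with sensible chlorophyll. For a fjord I can only suspect it, but I couldn't draw the conclusion yet.

I'll rerun both scenarios with thresholds of 0.012·V^0.27 mmol C/m³, V being grazer volume in µm³, applied to each grazer's preference-weighted food. Then I'll repeat with 0.025 and check each baseline against the fjord's measured group biomass. If diatoms respond only with scaled thresholds, I'll report that the answer depends on the refuge.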